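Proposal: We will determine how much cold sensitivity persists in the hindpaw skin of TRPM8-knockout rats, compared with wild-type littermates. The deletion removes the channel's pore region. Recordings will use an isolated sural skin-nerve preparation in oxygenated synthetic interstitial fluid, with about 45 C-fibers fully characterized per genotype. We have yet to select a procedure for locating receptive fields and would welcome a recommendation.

Review: One might fear leftover TRPM8 current, but a channel without its pore cannot conduct. The harder problem is that 45 units must speak for a very mixed population. When a few members respond far more than the others, a small sample gathered on some other criterion can omit them all and make the whole population seem feeble.

In knockout mice, a mechanical search of about this size can miss sparse, strong cold responders, including mechanosensitive ones, probably owing to their low numbers. I can only suspect that rats have a counterpart. If they do, probing alone could exaggerate the effect of the deletion, since a class approaching 7% might escape you.

To find out, pair a mechanical search with a separate cold search in both genotypes. Cool every probed unit and take the percentage of responders from that set only. For the cold search, borrow the mouse conditions: fast flow, filaments carrying one to five mechanical fields, and an ice cube moved slowly above the corium without contact. Hold the bath at 33–35°C for both. Check first that ice finds units in wild types, then allow at least 100 knockout filaments, recording every negative. Apply the same controlled ramp to both samples and plot them separately. An overlooked class should appear as a distinct group of stronger responses among the ice-found units.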